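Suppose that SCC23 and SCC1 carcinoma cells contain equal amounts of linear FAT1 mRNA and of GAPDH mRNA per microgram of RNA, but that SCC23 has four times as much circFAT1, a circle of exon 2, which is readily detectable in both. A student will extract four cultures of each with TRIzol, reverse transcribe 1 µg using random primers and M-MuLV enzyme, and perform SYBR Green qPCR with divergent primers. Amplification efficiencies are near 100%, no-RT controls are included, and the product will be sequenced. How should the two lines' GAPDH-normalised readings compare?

We're borrowing a method built for linear mRNA, so let's ask what it needs from a circle. It needs priming sites, which random primers find without a poly(A) tail, and a unique amplicon, which divergent primers get from the back-splice junction.

It also assumes that the junction comes from the RNA we mean to measure. Template switching or trans-splicing could make the same junction from linear FAT1, and neither no-RT controls nor sequencing would strictly exclude that. But the circle is present and readily detectable, and such products are usually rare. With equal linear FAT1, they should add similar background to both lines. To pull fourfold down to threefold, that background would have to equal half of SCC1's true circle signal, which is unlikely.

Finally, we assume that cDNA yield is proportional to template. Reverse transcriptase can travel around a circle repeatedly and inflate the count, but the same circle and enzyme give the same factor in both lines, so it cancels in our ratio.

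We should therefore see SCC23 reading about four times higher than SCC1. GAPDH Ct values should match, and the circFAT1 Ct should come about two cycles earlier in SCC23, giving a ΔΔCt near −2.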